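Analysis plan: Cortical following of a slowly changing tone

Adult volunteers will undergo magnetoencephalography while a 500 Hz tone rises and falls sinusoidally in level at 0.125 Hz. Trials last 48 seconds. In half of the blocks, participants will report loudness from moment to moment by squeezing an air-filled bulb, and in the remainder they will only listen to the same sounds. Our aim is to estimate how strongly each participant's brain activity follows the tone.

The primary outcome will be power at 0.125 Hz alone. We will not use the conventional sum over harmonics, because continuous reporting can create peaks at 0.25 and 0.375 Hz with little effect on the fundamental. A sum could therefore present the squeezing task as hearing.

1. We will specify the gradiometer cluster in advance and set any high-pass filter at 0.02 Hz or lower.
2. We will inspect waveforms for brief responses to rising level, whose repetition can resemble a slow oscillation in the spectrum.
3. We will remove these identically in both block types. Each trial, s0, will be smoothed with a 0.5-second moving mean to give s1. A 2-second median filter followed by a Gaussian filter of 1-second full width at half maximum will turn s1 into s2. We will analyze s0 − s1 + s2. Windows adjusted to fit the transients will stay well below the 8-second cycle.
4. We will Fourier transform each six-cycle trial without padding and average log power over trials and cluster sensors to obtain L(f). The score will be L(f0) − [L(f0 − Δ) + L(f0 + Δ)]/2, with f0 = 0.125 Hz and Δ = 1/48 Hz.
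5. At each sensor, we will calculate intertrial coherence, |mean(exp(iφ))|, from the trial phases φ at f0.
6. We will require scores above zero across participants and coherence above a random-phase null. Sound may fail these tests once transients are gone. We will then report no reliable response, without substituting harmonics.
7. We will compare squeezing and listening blocks at each frequency separately. A harmonic will be included only if it persists during listening, and will be estimated from those blocks.

The evidence behind this approach is limited and comes from EEG, so step 7 will also check whether reporting alters the fundamental in our recordings.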